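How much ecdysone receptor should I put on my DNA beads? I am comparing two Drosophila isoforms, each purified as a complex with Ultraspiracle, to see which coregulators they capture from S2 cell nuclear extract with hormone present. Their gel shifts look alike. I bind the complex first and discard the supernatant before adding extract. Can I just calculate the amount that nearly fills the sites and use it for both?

Titrate each complex through the whole pulldown, and let recovery of a coactivator known to bind both decide the amount. Gel shifts and site counts cannot tell you where recruitment is best. It may start dropping before the DNA is full, despite your discarding the supernatant, and one isoform may need several times less protein than the other.

Try doubling steps from roughly 0.06 to 4 µg, plus a receptor-free tube, under your final assay conditions. For each isoform, keep the smallest dose that brings the coactivator close to its maximum over background. Widen the series if the strongest band is at an edge, and make sure a second known coactivator comes down well too.

Then run three independent comparisons at those doses, with both isoforms on the same gel. Give absolute recovery as well as background-subtracted signal divided by receptor left after washing. Verify differences at adjacent doses and in cells.

The evidence for this drop is narrow, and your fly receptors may simply plateau. The series will tell you.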